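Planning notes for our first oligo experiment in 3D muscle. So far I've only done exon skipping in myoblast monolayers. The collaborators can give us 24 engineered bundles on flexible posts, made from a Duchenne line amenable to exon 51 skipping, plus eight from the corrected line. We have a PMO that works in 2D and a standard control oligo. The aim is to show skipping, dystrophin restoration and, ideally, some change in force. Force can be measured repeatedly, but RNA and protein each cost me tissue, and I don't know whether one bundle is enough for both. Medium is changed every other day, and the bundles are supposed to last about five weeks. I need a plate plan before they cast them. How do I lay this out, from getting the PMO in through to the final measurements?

I'll split the Duchenne bundles into eight on control oligo at 10 µM, eight on PMO at 10 µM and eight on PMO at 2 µM, leaving the corrected eight untreated. Groups get balanced by baseline force and spread across plates.

Dosing starts after about a week of differentiation, with 6 µM Endo-Porter for all Duchenne bundles and fresh oligo at each feed. I'll measure twitch and tetanic force weekly, harvesting at week four, before they deteriorate.

Two per group go for RT-PCR after a week's dosing. If skipping is weak, I'll keep dosing, since higher concentrations risk toxicity and PMO skipping can build for weeks in retinal organoids. Muscle may differ, so I'll compare with the final harvest before trying 20 µM in another batch. The early bundles also test whether half gives enough RNA and half enough protein. If so, I'll halve the final six; otherwise, four go to dystrophin westerns, against a corrected-lysate dilution series, and two to RNA.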